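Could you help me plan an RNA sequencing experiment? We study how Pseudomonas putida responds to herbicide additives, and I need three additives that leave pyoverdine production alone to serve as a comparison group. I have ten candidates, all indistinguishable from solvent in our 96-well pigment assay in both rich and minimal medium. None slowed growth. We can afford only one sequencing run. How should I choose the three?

Ordinarily you would take the three closest to control, but wells can restrict production, possibly through poor aeration, so real inhibitors could enter your comparison group. This is not established for your species, so check before sequencing. Culture all ten at their top screened doses in Erlenmeyers, 5 mL per 50 mL flask at 180 rpm, with parallel plates. Give each vessel type solvent controls and three biological replicates. At comparable growth phases, calculate pigment per density relative to control. Choose three whose confidence intervals exclude an important change in both vessels.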